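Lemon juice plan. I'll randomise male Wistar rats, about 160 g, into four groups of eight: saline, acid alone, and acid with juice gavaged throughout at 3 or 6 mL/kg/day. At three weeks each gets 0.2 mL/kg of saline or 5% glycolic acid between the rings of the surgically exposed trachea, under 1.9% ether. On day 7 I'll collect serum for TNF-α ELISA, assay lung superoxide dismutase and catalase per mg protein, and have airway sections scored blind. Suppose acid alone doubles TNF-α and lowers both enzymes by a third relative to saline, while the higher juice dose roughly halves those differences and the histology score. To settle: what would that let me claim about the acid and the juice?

Let's start with what the saline rats go through. Ether irritates airways, and neck surgery and tracheal fluid can cause inflammation, so we might worry about our baseline. But every group gets the same procedure, the volume is only about 30 to 50 µL, and we sample a week later, when the acute surgical response should have largely settled. To mislead us, the procedure would have to differ between groups or swamp the acid's effect, and a doubling of TNF-α over matched controls shows that it hasn't been swamped.

Next we look at gavage, which, as written, only the juice groups receive. Repeated handling can shift stress hormones, but rats largely habituate over three weeks, and roughly 1 to 1.5 mL a day adds little fluid. That is unlikely to halve tissue injury while also improving both enzymes and TNF-α. Giving the other two groups water by gavage would close the gap cheaply.

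So, assuming the differences are statistically supported, we can claim that intratracheal glycolic acid raises serum TNF-α and lowers lung antioxidant enzyme activity at day 7 relative to saline, with airway injury if histology is also worse than in those controls. We can also claim that lemon juice at 6 mL/kg/day, given before and after the challenge, partly protects male rats, roughly halving those changes. That supports a preventive effect in this model, though it doesn't identify the active ingredient, prove an antioxidant mechanism or show that juice treats established injury.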